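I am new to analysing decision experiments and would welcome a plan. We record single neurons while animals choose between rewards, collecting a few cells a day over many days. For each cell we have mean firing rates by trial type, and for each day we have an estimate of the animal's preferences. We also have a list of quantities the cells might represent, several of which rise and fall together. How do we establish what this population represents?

Decide how many variables are encoded separately from which ones fit best. Take the count from prior evidence, or use regression, adding variables while each accounts for at least a further 5% of responses. Simply maximising agreement between clusters and variables tends to undercount. Related quantities have neighbouring clusters, daily preference shifts probably smear them together, and chance correction penalises additions. You might miss about half, but that figure is weakly supported, so test recovery on simulations with your own correlations, noise and drift.

To identify the variables, proceed as follows.

1. Pool days with matching trial types and similar preferences.
2. Centre and unit-normalise responses and candidates, mirroring responses if either sign is possible.
3. Obtain partitions U by spherical k-means, checking against category-free simulations that clusters exist.
4. For each candidate subset, form V by assigning responses to the nearest signed candidate.
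5. Compute adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where E[MI] is chance mutual information and H is entropy. Average over pools by size.

Report every size's winner, highlighting the one at your independent count.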